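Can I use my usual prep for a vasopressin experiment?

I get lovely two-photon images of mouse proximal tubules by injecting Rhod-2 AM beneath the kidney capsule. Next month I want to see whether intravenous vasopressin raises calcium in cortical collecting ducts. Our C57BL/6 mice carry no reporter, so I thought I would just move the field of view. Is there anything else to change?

Best answer: Change the delivery. Your injection leaves collecting ducts nearly dark, even with the export blocker sulfinpyrazone, and dark cells look unresponsive. Instead, micropuncture distal tubules or the interstitium beside them, slowly infuse Rhod-2 AM (start at 100–200 µM), and wait about half an hour. Support for this is limited, so verify that duct cytoplasm outshines uninjected regions.

Once loaded, cells in flowing ducts can peak roughly threefold unprompted. Before crediting vasopressin, record equally long periods before and after dosing, and compare changes in average signal and peak frequency against vehicle-treated mice.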